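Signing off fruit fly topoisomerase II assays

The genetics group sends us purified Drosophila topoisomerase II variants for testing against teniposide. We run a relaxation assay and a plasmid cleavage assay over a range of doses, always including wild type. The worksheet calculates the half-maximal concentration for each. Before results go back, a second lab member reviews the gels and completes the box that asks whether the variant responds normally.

1. Verify equal enzyme and DNA, comparable drug-free activity, and saturation, so that curve heights are comparable.
2. Subtract each enzyme's drug-free linear DNA from its plateau, both as percentages of input. This reveals collapsed cleavage, which an unchanged inhibition midpoint and even a lower cleavage midpoint can hide.
3. Divide the variant's net value by the wild type's. Approve "normal" only if height and potency both persist, since a severalfold height loss supports resistance.
4. Recommend confirmation in matched fly cells, because the evidence is bacterial and no cutoff is validated.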